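Why would heart tissue that still releases cells stop giving a harvest? In serum-free culture, the enzyme used to collect the cells probably also removes the protein coating the dish. Newcomers can't grip, and the tissue looks exhausted. A treatment can reach past its target, and we mistake the damage for biology.

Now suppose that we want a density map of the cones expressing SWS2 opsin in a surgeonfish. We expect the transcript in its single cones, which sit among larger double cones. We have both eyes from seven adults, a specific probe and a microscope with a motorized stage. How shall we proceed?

Getting a probe into whole tissue takes harsh treatment, which endangers anything lying on the surface. In the dish that was the coating, and here it is the cones themselves. Hybridized damselfish retinas can yield low, uneven densities, probably because cones come away. We should suspect that our fish, too, could appear to have sparse regions that it never had.

You can recoat a dish, but you can't put cones back. So give the eyes different jobs. Hybridize one to verify that the opsin fills the single-cone class and no other. Simply fix the second, and map density by counting its single cones at around 200 systematic random sites. Then compare matching regions. If processing is costing us cells or signal, the hybridized eye should fall short.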